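In mouse hippocampal slices, CA1 neurons marked by a Fos-GFP reporter (Fos-high) give smaller peak ΔF/F than unmarked (Fos-low) cells for the same number of spikes. Decay times are similar, so matching kinetics offers no reassurance. Reading both groups' signals as firing rates on one scale therefore risks undercounting Fos-high spikes, however large your sample.

One possible, untested explanation is that less calcium enters per spike. Another is that higher baseline fluorescence, perhaps from raised resting calcium, lowers ΔF/F despite equal influx.

The difference occurs after Fos induction in room-temperature slices from young mice of one reporter line, with cells pipette-loaded with 100 μM Cal-590 dextran. It isn't established in vivo, in adults, before induction or with GCaMP or jRGECO1a. In vivo, the groups' transient amplitudes are similar, but without spike counts that doesn't show equal signal per spike.

To check, patch and image neighbouring Fos-high and Fos-low cells from several animals, matching your experiment's preparation, temperature, indicator and optics. Trigger 1, 3, 5, 7 and 9 spikes at 50 Hz with 4-ms current pulses. Compare peak and integrated ΔF/F per recorded spike, and the fraction of spikes your pipeline recovers at experimental noise levels. This detects the bias, but not its cause. If the groups match with narrow confidence intervals, keep shared settings for those conditions and that time after induction only.

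If they differ, first try rescaling. Calculate g, the integrated signal per spike in Fos-high cells divided by that in Fos-low cells. Divide your experiment's high-to-low ratio of integrated ΔF/F per second by g to estimate the firing ratio. This correction isn't established and assumes roughly linear responses and the same g during your recordings, which may fail if they precede induction. Propagate uncertainty across animals, and report a range if g varies with spike count.

Reporting transient rate, amplitude, duration and integral separately is a workable way to describe the signals, although it cannot separate spike number from pattern. In a familiar, rewarded navigation task, Fos-high cells have larger integrated signals mainly through longer transients, which event counts would miss.

Identical processing remains right for claims about fluorescence alone. However, weaker signals can reduce detected events, threshold-defined durations and decoding accuracy without any change in firing. Under the slice conditions above, one scale suits wild-type cells and cells lacking Fos, FosB and JunB, which give similar signals per spike. Electrically recorded firing rates can be compared directly.

If your conclusion depends on firing rates, calibrate both groups under your recording conditions or record spikes electrically. If you can do neither, report fluorescence and leave firing unresolved, even when the signals are equal.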